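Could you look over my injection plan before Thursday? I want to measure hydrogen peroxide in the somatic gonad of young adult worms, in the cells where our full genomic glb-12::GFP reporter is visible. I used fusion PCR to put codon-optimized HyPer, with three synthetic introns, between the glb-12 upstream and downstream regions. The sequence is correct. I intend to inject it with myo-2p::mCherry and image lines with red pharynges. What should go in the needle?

Put the native glb-12 introns in the needle too. Your genomic reporter contains them, but your sensor does not, and these flanks need them to drive somatic gonad expression. Synthetic introns cannot do that job, so your present mix could give red pharynges and nothing to measure in the gonad. You can keep the cassette you have.

From genomic DNA, amplify one short product for intron 1, another for introns 2 and 3 together, and a third for intron 4. Purify them and **add each at 2–6 ng/µL**, with the HyPer cassette at 50 ng/µL and the marker at 2.5 ng/µL. If you top up with carrier, count the fragments toward total DNA.

Injected DNA joins into arrays, which probably puts intronic enhancers within reach of the promoter. That explanation is unproven and the gain has not been quantified, so also make lines without fragments. Examine at least ten animals from several lines against those controls and your genomic reporter, scoring the somatic gonad itself. Because arrays are mosaic, collect HyPer ratios only from animals with clear signal there.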